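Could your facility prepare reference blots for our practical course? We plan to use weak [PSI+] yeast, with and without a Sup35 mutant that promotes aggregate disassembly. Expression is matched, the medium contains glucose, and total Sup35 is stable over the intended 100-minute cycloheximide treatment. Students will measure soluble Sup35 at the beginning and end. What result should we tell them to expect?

Gladly. Most people would worry about degradation during the chase, but your stable total rules that out.

My concern is that students will read the size of a pool as a measure of what enters it. Its size also depends on what leaves, so quite different flows can give the same band. Fly cells labelled with fluorescent dextran show this well: an actin inhibitor slows both uptake and expulsion, and after long labelling their fluorescence matches that of untreated cells.

In your yeast, disassembly supplies monomer while aggregates take it back. Students waiting for a stronger band may decide that the mutant does nothing.

Tell them to expect a fall in wild type, since capture outweighs release in weak variants once synthesis stops. The mutant may show just a smaller fall, or no change. We will need a pilot to establish the size of the difference at your mutant dose.

We propose five cultures per strain, each split between cycloheximide alone and cycloheximide plus 3 mM guanidine to inhibit Hsp104. Have students divide final by initial soluble signal, and compare the mutant's ratio with the wild-type ratio instead of with 1. A positive result needs both a significantly higher ratio in the mutant and a return of its decline with guanidine.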